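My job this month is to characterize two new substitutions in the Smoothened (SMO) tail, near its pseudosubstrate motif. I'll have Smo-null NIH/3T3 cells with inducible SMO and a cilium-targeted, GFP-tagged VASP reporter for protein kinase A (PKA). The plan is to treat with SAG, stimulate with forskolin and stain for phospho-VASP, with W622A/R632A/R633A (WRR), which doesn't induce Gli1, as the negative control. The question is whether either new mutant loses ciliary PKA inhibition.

I need to change that control. WRR fails at transcription but still lowers this reporter's signal, for unknown reasons. If I expected it to resemble null cells, I could throw out a working assay. I'll use null and wild-type cells as my anchors and add A635S, which is impaired on both readouts, without expecting it to equal null. Labs get differing results here, so I'll keep WRR as a test line and see what it does in my hands.

First I'll titrate forskolin without SAG to an intermediate response and confirm that H89 blocks it. My starting protocol is 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes. I'll segment cilia on GFP, subtract the surrounding background in both channels and divide phospho-VASP by GFP. Ciliary SMO must match across the expressing lines.

Every line gets both imaging and Gli1 qPCR, with and without SAG. Provided wild type separates from null, I'll give each mutant two verdicts, one for suppression and one for transcription.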